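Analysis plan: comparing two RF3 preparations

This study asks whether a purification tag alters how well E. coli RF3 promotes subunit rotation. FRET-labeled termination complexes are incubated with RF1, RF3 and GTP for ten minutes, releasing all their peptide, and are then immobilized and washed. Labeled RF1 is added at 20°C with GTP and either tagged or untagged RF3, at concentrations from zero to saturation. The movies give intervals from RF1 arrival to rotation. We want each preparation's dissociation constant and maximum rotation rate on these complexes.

We will fit the ordinary binding model to each preparation's mean intervals:

τ = (K + [RF3])/(k0·K + k3·[RF3])

K is the RF3 dissociation constant, k0 is the unassisted rotation rate, and k3 is the rate with RF3 bound.

An extra term would be needed if the timed RF1 arrival were the one that released the peptide. Newly terminating ribosomes undergo an RF3-independent activation lasting up to about 30 s at 20°C, which would dominate the plateau and mask differences between preparations. Our complexes complete termination and activation during the ten-minute incubation. Every recorded arrival is therefore a rebinding, and no activation term belongs in the fit.

The samples without RF3 will determine a shared k0, expected to be around 0.03 to 0.08 per second. Those waits are the longest, so the dyes must comfortably outlast them. We will then fit K and k3 for each preparation, reading the plateau directly as 1/k3, and obtain confidence intervals by resampling ribosomes. The effect of the tag will be reported as the ratio of tagged to untagged values for each parameter.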